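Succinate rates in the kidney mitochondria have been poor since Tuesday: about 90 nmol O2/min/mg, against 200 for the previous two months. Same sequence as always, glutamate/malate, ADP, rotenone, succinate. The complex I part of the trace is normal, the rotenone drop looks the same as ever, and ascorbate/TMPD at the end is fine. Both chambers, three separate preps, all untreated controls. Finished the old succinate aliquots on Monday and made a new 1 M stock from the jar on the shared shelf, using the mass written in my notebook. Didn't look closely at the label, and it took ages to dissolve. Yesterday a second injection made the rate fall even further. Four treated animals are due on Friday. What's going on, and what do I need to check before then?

You probably picked up succinic acid instead of disodium succinate. The free acid dissolves poorly and, unneutralised, acidifies the chamber, which explains why a second injection made things worse. If your notebook mass was for the hexahydrate (270 g/mol, against 118), you also weighed out 2.3 times too much.

1. Read the label and put a drop of stock on pH paper. It should be about neutral, whereas the acid will read around 2. If the jar holds a different compound altogether, discard the stock.
2. Remake it with 2.70 g of disodium succinate hexahydrate, or 1.62 g anhydrous, per 10 mL final volume, and adjust to pH 7.0. If you only have the acid, use 1.18 g and neutralise with roughly 4 mL of 5 M KOH, added slowly, before making up to volume.
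3. Before Friday, run one control prep with Monday's stock in one chamber and the replacement in the other, at 10 mM. Check the chamber pH afterwards. A return to about 200 with the replacement settles it.
4. If both stay low, borrow a working stock from another lab, since the jar may be contaminated. Postpone the treated animals if you can't restore the control rate.

Exclude this week's succinate rates and subsequent steps, including TMPD. The complex I measurements came before the injection and are still usable.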